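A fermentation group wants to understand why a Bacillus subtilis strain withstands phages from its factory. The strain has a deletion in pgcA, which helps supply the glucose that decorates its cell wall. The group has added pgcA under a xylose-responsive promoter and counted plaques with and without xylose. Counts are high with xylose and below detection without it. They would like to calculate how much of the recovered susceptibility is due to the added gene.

Begin with what makes a plaque. The count depends on the phage added, the medium's general suitability and the host's susceptibility. To account for the first two, titer one lysate by serial dilution and define efficiency of plating:

E = titer on the test strain / titer on the wild type on the same medium.

Susceptibility can return through the added gene or through the sugar acting on the mutant's metabolism. Let C+ and C− be E for the complemented mutant with and without xylose. Let V+ and V− be the same for the mutant with empty vector. The group's comparison then factors as:

C+/C− = (C+/V+) × (V+/V−) × (V−/C−).

The first factor is the gene's effect with xylose held constant. The second is the effect of xylose without the gene. The third reflects promoter leakage. A large product can therefore come entirely from the second factor, so V+ must be measured.

It cannot be inferred from the wild type, which has no defect to suppress. Nor can it be inferred from pathway maps or bulk wall chemistry, since sugars can act by unknown routes and a little receptor may suffice.

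The procedure follows:

1. Plate all three strains on both media, separately for every phage. Where no plaques appear, use the detection limit as a bound.
2. Examine V+ first. If it remains low and C+ is high, credit the gene.
3. If V+ rises partway, credit the gene only with C+/V+.
4. If V+ matches C+, the test is uninformative. Repeat with the native promoter or a non-sugar inducer.
5. If C− exceeds V−, count that as support from leaky expression.
6. Test the plain mutant on galactose, other sugars and any glucose used for repression. Rescue means that resistance depends on the medium, although the deletion still matters.

Evidence for inducer rescue comes from qualitative work in another species. Measuring V+ shows whether it applies here.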